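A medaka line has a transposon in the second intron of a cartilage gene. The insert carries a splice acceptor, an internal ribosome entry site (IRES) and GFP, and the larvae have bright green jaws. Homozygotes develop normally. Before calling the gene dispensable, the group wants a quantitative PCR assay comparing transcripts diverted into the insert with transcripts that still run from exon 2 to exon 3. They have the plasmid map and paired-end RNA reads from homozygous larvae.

The assay needs the sequence of the diverted message, so consider how that message arises.

Transcription copies the insert, and the spliceosome joins exon 2 to an acceptor. This may be the designed site or a cryptic one just before GFP. In the second case, the IRES leaves with the intron, yet GFP can still be translated. Both routes can therefore give green jaws.

It follows that an assay drawn from the map counts only the first route and could miss most diverted transcripts. The one region every glowing message must contain is the GFP coding sequence, so derive the junction from there.

1. Take enough of GFP's first bases to have no match in the medaka genome, and make sure no other marker in the line shares them.
2. Search the reads in both orientations, keeping pairs whose mate also matches GFP.
3. Follow each read upstream until it stops matching the cassette. That point is the acceptor actually used.
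4. Trim the cassette bases and map the remainder. It should end at a host splice donor, presumably that of exon 2, and the cassette breakpoint should follow an AG.
5. Confirm by flanking genomic PCR that the insert lies downstream of that donor in the same orientation.
6. Inspect coverage across the cassette. Sparse IRES coverage supports a bypass but cannot measure it, because RNA structure can also reduce coverage.
7. Design an assay across each observed junction and across the exon 2 to exon 3 junction, and calibrate each with standards. The diverted fraction is T/(T + N), where T is the sum of trapped copies and N is the number of normal copies.

Evidence on how commonly cassettes splice this way is thin. Your reads will show whether this one does.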